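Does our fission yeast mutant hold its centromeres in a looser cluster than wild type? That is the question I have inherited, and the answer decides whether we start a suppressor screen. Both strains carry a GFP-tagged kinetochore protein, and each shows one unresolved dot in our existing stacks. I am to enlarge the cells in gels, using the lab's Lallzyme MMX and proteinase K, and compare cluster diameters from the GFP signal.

Unequal swelling could masquerade as a phenotype, so uniform expansion comes first. The tempting mistake would be guarding my faint dots with a protease inhibitor during wall removal. With proteinase K kept minimal, Lallzyme's own weak proteolysis seems to be part of what loosens the cell. Without it, some cells may reach only half the intended size, and others may not budge.

Both strains will get ten minutes in 3.2% paraformaldehyde plus 0.1% glutaraldehyde, one PBS rinse, and two rinses in pH 5.8 citrate/phosphate with 1.2 M sorbitol. I then incubate roughly 6 OD units in 1 ml of this buffer with uninhibited Lallzyme at 30°C for two hours. I will start at 100 mg/ml and verify the batch, as 10 mg/ml is also in use. Keeping detergent away until this is finished is my first protection for GFP.

Next come two rinses in PBS with 1.2 M sorbitol, overnight anchoring in the same with 0.1 mg/ml Acryloyl-X, and another rinse. My second protection is 0.05% fresh glutathione to catch radicals while the gel sets.

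Proteinase K needs calibrating by casein digestion, with Folin reagent and tyrosine standards at 660 nm. If it is half as active as labelled, I double the amount. I apply a true 3 U/ml at 37°C for 30 minutes in 50 mM Tris (pH 7.5), 1 M NaCl, 1 mM EDTA and 0.2% Triton X-100, and transfer to water.

Since the mechanism is unproven, each strain must show about fivefold increases in cell width and nuclear diameter. Pinched waists flag remaining wall, and fuzzy cytosolic edges suggest uneven swelling. I will use the least proteinase K that passes, rechecking if I alter the Lallzyme step. Only then will I divide cluster diameters by each strain's measured expansion and advise on the screen.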